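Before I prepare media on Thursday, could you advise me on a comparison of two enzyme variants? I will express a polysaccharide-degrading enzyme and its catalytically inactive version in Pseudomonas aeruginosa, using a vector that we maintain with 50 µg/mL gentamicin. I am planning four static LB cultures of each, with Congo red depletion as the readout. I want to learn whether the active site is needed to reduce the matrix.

Make Thursday's assay media without gentamicin, including the media for all controls, and reserve the antibiotic for maintaining the strains. Gentamicin precipitates Congo red in LB, a finding drawn from experience running the assay rather than from a designed comparison. The precipitate sediments with the cells, so a culture whose matrix has been digested could still appear to bind dye.

Grow both variants and an empty-vector control in Lennox LB with 40 µg/mL Congo red and any inducer, unshaken, for 3 days at 37°C. Mix thoroughly with a vortexer and pipette, save a little for plating, and spin at 14,000 g for 5 minutes. Correct each supernatant's OD490 by subtracting that of a dye-free wild-type culture handled identically. Percent binding is 100 × (1 − corrected reading / reading of bacteria-free dye medium).

Spread the saved samples on plates with and without gentamicin, because losing the plasmid could make the active enzyme resemble the inactive one. Far fewer colonies under selection would make a shorter assay the first thing to try. With comparable counts, take lower binding by the active variant alone as evidence that the active site is needed.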